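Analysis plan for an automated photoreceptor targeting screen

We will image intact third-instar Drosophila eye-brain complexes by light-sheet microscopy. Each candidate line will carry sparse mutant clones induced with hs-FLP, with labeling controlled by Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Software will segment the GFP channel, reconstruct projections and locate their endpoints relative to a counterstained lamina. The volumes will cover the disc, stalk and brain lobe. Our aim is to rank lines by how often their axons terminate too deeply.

Automated pipelines usually treat every GFP-positive object as clonal, which fails here because Bolwig's nerve is expected to fluoresce despite Gal80. Its path beyond the lamina would add one false deep projection to each hemisphere, inflating rates most in lines with the fewest labeled axons.

We will therefore begin with reference volumes from non-heat-shocked animals carrying all components. These will also test the expected labeling, for which existing evidence is limited.

In every volume, an annotator will tag the nerve along its route from the mouth-hook side of the disc, through the stalk, to the larval optic neuropil. That trace will be excluded. Volumes lacking it will be reviewed for tearing, incomplete depth, or a missing driver or reporter.

The software will retain only traces connected to fluorescent cell bodies in the disc. Senseless staining will identify R8 cells, whose axons normally pass the lamina. Lines will be ranked against identically processed wild-type clones, because occasional R2-R5 axons also pass it normally.

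Before screening starts, the pipeline must return zero axons for volumes without labeled disc cells.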